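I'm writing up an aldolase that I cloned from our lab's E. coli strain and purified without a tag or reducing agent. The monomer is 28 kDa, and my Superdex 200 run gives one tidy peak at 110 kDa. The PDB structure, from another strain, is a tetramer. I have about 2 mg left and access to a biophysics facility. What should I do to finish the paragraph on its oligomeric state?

Treat four subunits as provisional. Elution depends on shape and dissociation, so a hexamer can run like your expected tetramer. Align your clone's sequence with the crystallised one, because a single strain-specific cysteine can change the assembly. Run SDS-PAGE with and without reductant. Then measure mass independently of shape, using native mass spectrometry across roughly 0.2–40 µM and mass photometry near 100 nM, with and without DTT if linked dimers appear. Look for 112 versus 168 kDa, and report whichever species you find with their concentration, buffer, redox state and sequence variant.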